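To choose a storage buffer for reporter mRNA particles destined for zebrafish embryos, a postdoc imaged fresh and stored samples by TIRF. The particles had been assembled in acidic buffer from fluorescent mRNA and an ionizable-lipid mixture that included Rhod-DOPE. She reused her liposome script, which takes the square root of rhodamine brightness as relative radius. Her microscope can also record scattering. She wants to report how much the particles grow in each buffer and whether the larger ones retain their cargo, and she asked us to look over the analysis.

The square root is the step to change. Premixed Rhod-DOPE should be presumed to report volume in these particles. It carries a negative charge, and the ionizable lipid is positive during formulation, so it probably becomes buried along with the mRNA.

A particle with twice the radius is then eight times brighter, and her script would call it about 2.8 times larger. Its volume would be overstated nearly threefold, suggesting cargo loss where none occurred. A cube root is the better starting point, and she can establish the exponent as follows.

First, she should size tethered particles without fluorescence. This means recording scattering in 0–30% iodixanol, normalizing to known silica beads, and fitting radius and refractive index with a Rayleigh–Gans–Debye model. Bad fits and sizes beyond the rising part of the scattering curve must go.

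Second, she should correct both scattering and fluorescence for evanescent decay, which dims big particles. Fluorescence is divided by exp(−z/d) averaged over the particle, where z is height above the glass and d is the intensity decay length.

Third, with cargo-free particles treated separately, she should fit log intensity against log radius to find cargo exponent a and rhodamine exponent b. Relative radius is then (I₂/I₁)^(1/b), and cargo/rhodamine changes by (r₂/r₁)^(a−b). With both exponents near 3, a flat ratio means that large particles are as well loaded as small ones.

Finally, she should check log dye against log cargo, where uniform loading gives slope 1 for volume labelling and 2/3 for surface labelling. A fluorescent PEG-lipid batch should return a radius exponent near 2. Slight declines in intensity/r³ can come from sizing error alone.

Volume scaling is supported only for MC3 particles with radii around 70–80 nm, and the buried location is an inference. She should therefore fit her fresh and stored samples separately.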